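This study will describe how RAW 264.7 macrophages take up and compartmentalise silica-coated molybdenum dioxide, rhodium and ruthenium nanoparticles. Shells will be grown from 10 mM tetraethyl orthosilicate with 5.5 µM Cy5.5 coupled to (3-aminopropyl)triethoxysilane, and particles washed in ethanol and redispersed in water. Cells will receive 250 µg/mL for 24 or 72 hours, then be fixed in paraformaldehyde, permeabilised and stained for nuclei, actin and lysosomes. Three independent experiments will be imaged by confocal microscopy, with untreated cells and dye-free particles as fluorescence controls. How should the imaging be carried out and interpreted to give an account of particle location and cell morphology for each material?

The obvious reading is that Cy5.5 puncta within the actin outline are internalised particles, and that puncta within lysosome-stained structures have reached lysosomes. Collect z-stacks with sequential channels and fixed, unsaturated settings, using untreated cells and each dye-free material to set background. Orthogonal views will separate internal signal from particles stuck to the surface. Individual particles are below optical resolution, so puncta will generally represent clusters or loaded vesicles.

This reading could be undone if dye left the particles and labelled the cells on its own, which neither fluorescence control would reveal. For that to change the account, released dye would have to supply much of the intracellular signal. Here the dye is covalently built into the silica through the aminosilane, and ethanol washing removes most unincorporated material. Silica can dissolve gradually in neutral medium, but macrophages begin engulfing particles within hours, and dissolution is much slower in acidic lysosomes. Permeabilisation and washing also remove much of any soluble dye. At 250 µg/mL, vesicles packed with particles should far outshine what remains.

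For each material and time, sample randomly chosen fields and record the percentage of cells containing signal, the fraction of Cy5.5 signal within lysosomes, and its distribution relative to the nucleus. Record cell area, circularity, protrusions, vacuoles and nuclear shape against untreated cells of the same culture age. Summarise by experiment, giving n = 3. Compare materials by distribution, since their brightness per particle may differ, and allow for cell division when comparing 24 with 72 hours.

The likely picture is punctate cytoplasmic signal, often perinuclear, overlapping substantially with lysosomes and excluded from nuclei. The straightforward reading holds: the Cy5.5 pattern can be reported as the location of each coated material, alongside any changes in cell morphology at this dose.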